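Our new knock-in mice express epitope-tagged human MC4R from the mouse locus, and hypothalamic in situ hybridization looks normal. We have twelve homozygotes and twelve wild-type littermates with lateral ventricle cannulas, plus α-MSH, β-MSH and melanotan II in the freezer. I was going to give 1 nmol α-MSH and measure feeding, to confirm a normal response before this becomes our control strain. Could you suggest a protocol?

The most important change is to work in tens of picomoles. At 1 nmol, even a substantially less sensitive receptor can suppress feeding fully. Expect the informative dose to be roughly 25 times lower, and be aware that 200 pmol may already hide a difference.

1. Stay with α-MSH. Mice do not make β-MSH, and a normal response to it or to melanotan II does not show that the receptor handles their own ligand normally.

2. If possible, obtain α-MSH concentration-response curves for the mouse and human receptors in cells at matched expression, preferably with a direct G protein readout. Include untagged human receptor, since the tag could contribute. A k-fold potency loss should show best in animals near √k times the wild-type half-maximal dose.

3. Pilot three- to fivefold dose steps in wild-type mice to find the smallest amount that reliably reduces intake. Center the series on 40 pmol. That figure rests on thin evidence, so let your pilot overrule it.

4. Give both genotypes vehicle, the low dose and five times the low dose. For 40 and 200 pmol, inject 2 µL of 20 and 100 pmol/µL. Counterbalance the order and let intake recover between sessions. The higher dose is your positive control.

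5. Inject two hours before lights-off, measure intake over five hours, and normalize to each mouse's baseline.

6. Test the genotype-by-dose interaction with mouse as a repeated factor. A significant effect in only one genotype is insufficient.

7. Interpret a deficit limited to the low dose as reduced sensitivity. If knock-ins fail at both, try melanotan II and check trafficking. Raise the low dose if littermates do not respond, and lower it if both genotypes respond maximally to both.

8. Compare body weights as well. An impaired line can become heavy early in life despite normal receptor mRNA and distribution.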